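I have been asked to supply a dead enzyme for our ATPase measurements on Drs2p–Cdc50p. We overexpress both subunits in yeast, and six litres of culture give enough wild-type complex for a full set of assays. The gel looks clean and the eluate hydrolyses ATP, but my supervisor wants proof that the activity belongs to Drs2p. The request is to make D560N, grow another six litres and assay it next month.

D560 is the phosphorylated aspartate, and changing it to asparagine sharply lowers expression of both Drs2p and Cdc50p. Six litres would probably leave me far short. Any contaminant travelling with the complex would also be depleted, so a silent eluate would prove little.

I will also make the dephosphorylation mutant E342Q and use that as my control. It is inactive, keeps Cdc50p and purifies like wild type.

The evidence for the shortfall is qualitative, so I need my own number. I will grow small cultures together and blot equal membrane protein for both subunits. Then I will run pilot eluates from equal culture volumes beside wild-type dilutions. If r is mutant yield per litre divided by wild-type yield per litre, I need 6/r litres. Concentrating a poor preparation is no shortcut, since its background could rise by roughly 1/r.

I will assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present, and count the difference as Drs2p activity. My control should show normal amounts of both subunits, similar background, no stimulation and no rescue of a deletion strain.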